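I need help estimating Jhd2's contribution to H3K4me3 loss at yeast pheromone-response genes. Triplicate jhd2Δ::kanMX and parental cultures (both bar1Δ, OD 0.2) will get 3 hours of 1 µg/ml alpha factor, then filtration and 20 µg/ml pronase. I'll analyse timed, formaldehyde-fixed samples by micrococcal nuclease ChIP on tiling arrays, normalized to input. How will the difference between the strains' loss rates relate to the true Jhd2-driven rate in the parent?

Your arrays report H3K4me3 enrichment per recovered nucleosome at each position. That signal falls when Jhd2 removes a methyl group, but also when replication or histone exchange brings in unmethylated H3. Input normalization largely handles the occupancy changes as the genes shut off. If Jhd2 did nothing here, both strains would still lose the mark, particularly during S phase, and their curves would overlap once scaled to their starting values.

The main way to get a false difference would be for the deletion to delay replication. Dilution can halve the signal within one S phase, so a lag of roughly ten to fifteen minutes would open a noticeable gap. However, jhd2Δ cells grow essentially normally, and there is little reason to expect such a lag. Both strains are bar1Δ, receive the same arrest and have pheromone removed by both filtration and pronase. A delay would also give a shifted drop that catches up after replication, whereas missing demethylation should leave a persistently lower fractional loss rate. DNA content from the same time course would distinguish them.

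The mutant could also start with more H3K4me3, and it will retain more for replication to dilute later. This matters if you compare raw slopes or endpoints, because passive loss eventually clears marks that Jhd2 would have removed, making its contribution look small. It doesn't require the passive processes to speed up, though. They should remove about the same fraction in each strain, so they cancel when you compare fractional rates.

I would expect the parental rate minus the mutant rate to approximate the true Jhd2-driven rate, without a large bias in either direction. Fit each strain's decay from its own starting level, over matched intervals after transcription has shut off and before the signal reaches background, and subtract the rate constants. The mutant should lose the mark more slowly but still substantially, through replication and histone exchange.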